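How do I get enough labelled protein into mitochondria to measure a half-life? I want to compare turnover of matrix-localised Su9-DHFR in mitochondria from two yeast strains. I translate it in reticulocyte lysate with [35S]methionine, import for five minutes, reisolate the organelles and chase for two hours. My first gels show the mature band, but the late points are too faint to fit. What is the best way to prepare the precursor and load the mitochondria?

Add the translation straight to the mitochondria, still in its undiluted lysate. The usual advice is to precipitate with ammonium sulfate and dissolve in 8 M urea so that folded DHFR cannot slow entry. With a strong presequence such as Su9, that can lower import and make your late points fainter. It probably removes targeting factors recruited from the lysate, although this explanation is better supported for Oxa1 than for Su9.

1. Prewarm about 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Tom70 should be intact, so avoid protease pretreatment.
2. Add lysate last and mix at once. Do not predilute it, because precursors can aggregate in buffer within minutes.
3. Start at 1% lysate by volume, then titrate lysate and mitochondria until the imported signal plateaus.
4. Stop the pulse with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Digest external protein with 100 µg/ml proteinase K for 30 minutes on ice. Inactivate it with PMSF, wash the mitochondria and begin the chase.

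Before running the full series, split one translation and import untreated and denatured portions for your five minutes at 30°C. Give each a control without membrane potential, since folded DHFR can survive protease outside the organelle. Calculate:

Efficiency = (protected mature signal / total input precursor signal) × (methionines in precursor / methionines in mature protein).

Choose the preparation with the greater absolute protected signal from equal starting volumes of translation. That figure includes precipitation losses and determines how long you can follow the decay. If loading remains poor, spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet.

Finally, normalise each chase to its own zero point and fit the half-lives.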